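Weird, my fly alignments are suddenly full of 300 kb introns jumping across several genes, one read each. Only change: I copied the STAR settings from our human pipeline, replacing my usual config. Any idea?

The likeliest cause is the maximum intron size. Human configs often set --alignIntronMax and --alignMatesGapMax to 1000000, which lets STAR place a short or mismatched read end at a chance match hundreds of kilobases away. Most fly introns are under a few kilobases and very few exceed 100 kb, so single reads jumping several genes are almost certainly alignment artifacts.

Restore your old config, or set both options to 100000 and supply the fly GTF. Also use --outFilterType BySJout, which removes alignments whose junctions fail STAR's junction filters. By default, those filters require several reads for very long novel introns, but without this option the rejected junctions still appear in your BAM. A few fly genes do have larger introns, particularly in heterochromatin and on the Y, so check the annotation and raise the cap if you study those.

Permissive overhang settings could be contributing too. Compare the parameters in the old and new Log.out files, and keep --alignSJoverhangMin at about 8, or 12 if short anchors persist. If the human config turned on two-pass mapping, false junctions from the first pass can attract reads in the second, so discard any junction lists or indexes built from this run.

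For a quick check, look at a few offending reads in IGV. I'd expect one side of the gap to be anchored by only a handful of bases. Then realign one sample with just the two size limits changed. The jumps should disappear while unique mapping and annotated junction counts barely move. If shorter jumps remain with long anchors on both sides, see whether they connect tandem paralogs or repeats, and require at least three unique reads in two samples for novel junctions.

Once that sample looks right, realign the whole batch. Gene counts will probably change little, but these gaps can fuse neighboring genes during transcript assembly, so redo any assembly or splicing analysis as well.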